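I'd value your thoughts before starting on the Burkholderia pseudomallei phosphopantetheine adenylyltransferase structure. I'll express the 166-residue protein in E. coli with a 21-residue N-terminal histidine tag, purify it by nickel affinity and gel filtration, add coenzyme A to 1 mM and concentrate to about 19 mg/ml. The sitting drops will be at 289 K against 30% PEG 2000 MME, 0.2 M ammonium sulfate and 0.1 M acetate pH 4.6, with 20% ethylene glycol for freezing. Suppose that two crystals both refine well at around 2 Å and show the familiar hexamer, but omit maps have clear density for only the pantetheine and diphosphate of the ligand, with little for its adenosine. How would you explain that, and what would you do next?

Clear pantetheine and diphosphate density at 2 Å means the site is well occupied, so the adenosine is either moving or missing.

Could the tag be responsible? It would have to distort the fold or obstruct the nucleotide pocket. A 21-residue tag is usually disordered, and you have the familiar hexamer, good refinement and ligand bound in its pocket. With no sign of an ordered tag in the site, I wouldn't remake the construct over this.

Mobility fits well. CoA is a feedback inhibitor of this enzyme, and its extra 3′-phosphate hinders the adenosine from binding as it does in the product, dephospho-CoA. The pantetheine and diphosphate can stay anchored while the rest samples several positions. Cleavage during crystallization at pH 4.6 is possible too, though hydrolysis between the phosphates would leave only one on the pantetheine. I'd check that the second phosphate has continuous density and proper bonding geometry, since your 0.2 M sulfate could mimic it. Two crystals establish reproducibility, but both mobility and cleavage would reproduce.

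My leading explanation is therefore bound CoA with a disordered adenosine. I'd model only the atoms the density supports, then run LC-MS on washed, dissolved crystals alongside the CoA stock and an aged drop. Predominantly intact CoA in the crystals, at about 768 Da, would support disorder, whereas a pantetheine diphosphate fragment at about 438 Da would indicate cleavage.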